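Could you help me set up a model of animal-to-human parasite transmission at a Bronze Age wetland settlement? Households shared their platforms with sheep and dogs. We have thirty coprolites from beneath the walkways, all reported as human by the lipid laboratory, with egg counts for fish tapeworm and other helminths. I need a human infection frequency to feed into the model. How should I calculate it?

Deposits under walkways accumulate from whoever defecated there, dogs included. The laboratory then infers the producer from sterols and bile acids, yet specimens labelled human this way can prove rich in dog DNA. Shared food or dogs eating faeces might explain that, though neither explanation has been tested. Your frequency could therefore include canine infections, so I would proceed as follows.

1. Sample about 0.25 g from inside every coprolite, whatever its appearance, and obtain 2–4 million shotgun reads.
2. Classify unique reads of 24 bases or more by lowest common ancestor, using a broad database covering people, dogs and livestock.
3. Divide dog reads by dog plus human reads. Lacking an accepted threshold, judge this against blanks, adjacent sediment and well-attributed specimens.
4. Authenticate both hosts by fragment length and terminal C-to-T changes, and weigh contamination or dog consumption.
5. Divide egg-positive confirmed human specimens by all confirmed human specimens. Report dog-dominated ones as possibly canine and failures as unconfirmed.

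Keep your microscope counts, since shallow sequencing can miss worms entirely. Also remember that several stools may come from one person.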